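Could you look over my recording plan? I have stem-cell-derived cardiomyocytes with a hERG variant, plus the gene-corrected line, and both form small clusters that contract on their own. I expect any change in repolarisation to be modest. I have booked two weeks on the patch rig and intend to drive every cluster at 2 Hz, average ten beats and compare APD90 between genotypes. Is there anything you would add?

That comparison could wrongly declare the lines alike. At 2 Hz, the longest action potentials may drop out through failed capture. Stimulation can also conceal prolongation, probably because it interrupts the diastolic drift that makes variant cells fire from a more positive voltage.

Give each cluster two unstimulated minutes without holding current, then pace at 1 Hz and below if it follows. Make APD90 in each mode a planned endpoint, adjusting for two comparisons and checking cycle length. Support for this explanation is thin, so compare pre-upstroke voltage and upstroke velocity across modes yourself.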